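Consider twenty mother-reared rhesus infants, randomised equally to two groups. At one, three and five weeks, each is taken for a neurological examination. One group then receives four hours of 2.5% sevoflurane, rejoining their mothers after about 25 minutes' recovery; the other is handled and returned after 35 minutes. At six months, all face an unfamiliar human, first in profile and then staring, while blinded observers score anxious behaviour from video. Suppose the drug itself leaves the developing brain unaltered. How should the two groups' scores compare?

By the clock, the treatments look badly matched: one group is away from its mothers for about four and a half hours, the other for 35 minutes. Since early separation can alter anxious behaviour in rhesus monkeys, that gap could conceivably imitate a drug effect. Its importance depends on what the infant experiences.

A control infant is removed, examined and handled, and is awake for all 35 minutes. An anaesthetised infant is removed and examined in the same way, then loses consciousness within minutes of induction. For the next four hours it cannot perceive its mother's absence. It wakes, spends about 25 minutes recovering, and is returned. Each therefore experiences roughly half an hour of conscious separation on three occasions.

The mother does undergo the longer absence, and receives an infant that may be drowsy and hungry. To affect scores at six months, this would have to change her care persistently. Rhesus mothers ordinarily take their infants back readily after a few hours, and clinging and nursing resume. Three such episodes amid months of normal rearing are unlikely to alter the bond appreciably.

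The unconscious infant's body could still experience cooling, low glucose or depressed breathing. Supportive care is not described, but warming, fluids and respiratory monitoring are routine for anaesthesia of this length. A lasting behavioural change would require a substantial insult across several animals, and nothing given, including the prompt recovery, suggests one.

If the drug leaves the brain unaltered, the two groups should score about the same, within the considerable variation among individuals. Both should tend to freeze at the profile and show more hostile and anxious behaviour under the stare, with no systematic excess in the sevoflurane group.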